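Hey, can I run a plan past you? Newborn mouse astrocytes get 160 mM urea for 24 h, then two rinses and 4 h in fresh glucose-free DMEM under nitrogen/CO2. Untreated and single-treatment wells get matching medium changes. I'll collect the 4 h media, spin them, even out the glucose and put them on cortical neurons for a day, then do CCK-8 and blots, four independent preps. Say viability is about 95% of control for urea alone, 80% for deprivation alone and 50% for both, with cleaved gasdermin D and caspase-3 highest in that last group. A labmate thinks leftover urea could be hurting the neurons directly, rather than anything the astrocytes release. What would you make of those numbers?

I'd start by working out how much urea could reach the neurons, since 160 mM is enough to make the worry reasonable. If each aspiration leaves roughly 5% behind, two rinses and the fresh medium dilute it about 8,000-fold, to 0.02 mM. The astrocytes also hold urea, but their combined volume is only a few microlitres against a couple of millilitres of medium. Even if none escaped during rinsing, that would add roughly 0.2 to 0.5 mM. Normal plasma contains several millimolar, and I'd expect direct injury within a day to need tens of millimolar or more.

Your urea-only group supports that estimate, because it has essentially the same carryover and leaves viability at 95%. Could deprived astrocytes spill more urea, or make the neurons sensitive to it? My estimate already assumes that they release all of it, and sensitisation to a concentration below normal plasma levels seems very unlikely.

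I also wonder whether the combined medium could simply be more depleted. But it is only conditioned for four hours, you equalise the glucose, and the deprivation-only group shares the same medium and gas exposure. I can't see the remaining nutrient differences explaining a further 30-point drop.

As for the numbers, independent effects would give about 0.95 × 0.80, or 76% viability. Your 50% is well below that, and the cleaved proteins suggest real cell injury beyond a metabolic dip in CCK-8.

So I'd read this as urea pretreatment making deprived astrocytes release a more neurotoxic medium, with a greater than additive effect and signs of both pyroptotic and apoptotic signalling in the recipient cultures. The material could be secreted or could leak from damaged astrocytes, but leftover urea is not a credible explanation. I'd go ahead as planned, and a quick urea assay on the collected medium should satisfy your labmate.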